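A signal with several sources overstates whichever one gets the credit. In one mouse line, ordinary qPCR finds a supposedly tissue-restricted transgene expressed in several thymic cell types, possibly because it also counts RNA from the noncoding strand. Cells making no protein could then score positive despite clean blanks.

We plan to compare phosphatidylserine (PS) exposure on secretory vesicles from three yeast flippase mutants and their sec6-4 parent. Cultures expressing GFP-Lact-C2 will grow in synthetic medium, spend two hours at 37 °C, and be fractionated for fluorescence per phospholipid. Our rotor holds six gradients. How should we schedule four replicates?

The schedule depends on whether the whole reading represents the target. Anything else it counts will persist when the target disappears. Like the qPCR total, fluorescence can make an empty sample look positive, so severe mutants would seem mild.

PS-free vesicles can give about two-thirds of the parent's signal in synthetic medium, and much less in rich medium. That figure is provisional and its cause unknown, so every run needs its own measurement.

1. Schedule four independent runs, each containing all four strains plus PS-free sec6-4 cho1Δ expressing the probe.
2. Grow all five in the same medium with 1 mM ethanolamine.
3. Calculate (mutant − PS-free)/(parent − PS-free) within each run, and report the uncertainty across runs.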